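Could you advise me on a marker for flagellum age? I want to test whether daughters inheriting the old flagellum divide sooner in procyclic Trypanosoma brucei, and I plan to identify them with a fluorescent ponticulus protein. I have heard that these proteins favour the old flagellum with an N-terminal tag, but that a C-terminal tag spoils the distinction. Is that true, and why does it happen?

Yes. Two related ponticulus subunits favour the old flagellum with N-terminal mNeonGreen, and C-terminal tagging disrupts that preference, which would undermine your assignment of daughters.

There are competing explanations, with no clear winner. Standard C-terminal tagging swaps out the 3′ UTR, an important expression regulator, and that might alter the amount or timing of synthesis. The tag could instead weaken interactions that hold incorporation back. It is also conceivable that the fusion enters the growing flagellum unassembled while the bridges still form late. A C-terminal fusion keeping the native UTR would help distinguish regulation from interference, though it may not give you a usable marker.

For your experiment, compare mNeonGreen at both ends, keeping the native UTR in the N-terminal line. Examine cells with two kinetoplasts and one nucleus, where the posterior flagellum is new. Any claim about natural assembly time would require resolving a mismatch in untagged cells. For identifying daughters, choose the N-terminal line once you have confirmed that its contrast lasts through division.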